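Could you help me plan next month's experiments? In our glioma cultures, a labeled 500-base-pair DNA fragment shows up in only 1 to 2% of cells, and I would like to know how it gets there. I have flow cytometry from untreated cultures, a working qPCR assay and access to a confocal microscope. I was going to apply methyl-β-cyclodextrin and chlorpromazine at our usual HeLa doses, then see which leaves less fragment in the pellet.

Find doses that leave leaky cells much rarer than your DNA-competent cells before comparing any pellets. A drug can block uptake only in that small minority, but it can injure every cell. The signal may then climb some 5- to 30-fold, even after surface digestion. The offending drugs differ among cell types, so HeLa doses offer no assurance.

1. Establish the competent fraction, f, using fluorescent DNA followed by protease stripping. Confirm on the confocal that the label is inside.
2. Titrate several drugs per pathway in your glioma cells, adding nystatin and cytochalasin D to the panel. Count DNA-positive cells at every dose. A growing fraction suggests injury.
3. Look at the cells, and regard fluorescence across unrelated channels as damage. Include an impermeant dye during DNA exposure to obtain d, the newly leaky fraction. Use probe brightness to estimate k, the DNA per leaky cell relative to a competent one.
4. Select doses using R ≈ r + kd/f, where R is the treated-to-control ratio and r is the share of true uptake remaining. Keep kd/f well under the reduction you want to detect. With f at 1% and k at 1, just 1% leakage cancels a complete block, so 95% viability is not enough. This step matters most.
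5. At those doses, digest with DNase, follow with proteinase K, and quantify the fragment against a genomic reference. If leakage persists, sort intact cells beforehand or switch drugs.
6. Set the qPCR beside your cell counts, since labeling can fall without entry falling.
7. Record any large rise as probable damage, with that pathway still untested. Do not call it compensatory endocytosis unless leakage is excluded. Name a route only when independent inhibitors repeatedly reduce internalized DNA.

The evidence here is limited, and the damage explanation rests mainly on cell appearance. The formula, dye check and sorting are untested precautions, so see whether your extra DNA-positive cells really are the dye-positive ones.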